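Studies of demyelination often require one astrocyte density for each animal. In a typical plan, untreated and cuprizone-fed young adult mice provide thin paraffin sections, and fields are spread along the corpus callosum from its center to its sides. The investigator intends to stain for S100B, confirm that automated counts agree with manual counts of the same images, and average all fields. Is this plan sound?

The share of cells that a marker detects can vary within a single tract. In these preparations, S100B labels nearly all GFAP-positive cells at the callosal midline, yet it can miss a third or more laterally, both in untreated mice and during demyelination. The reason remains unsettled. Agreement between manual and automated counts cannot expose the gap, because both omit the same unlabeled cells. An average across the tract then depends partly on where the fields fall.

The plan therefore needs revising, with local coverage placed ahead of convenient segmentation. Sampling positions should be fixed, and midline and lateral fields analyzed separately. S100B suits the midline once oligodendroglia are excluded. Lateral fields need GFAP, reported as GFAP-positive cells because its own completeness is not established.

The size of the gap may vary with antibody and preparation, so no standard correction applies. To check it, co-stain about three mice per group for S100B, GFAP and DAPI, and count confirmed astrocyte bodies lacking S100B in blinded, identically acquired z-stacks, with the midline as a positive control. Rely on S100B laterally only if it misses few in every group.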